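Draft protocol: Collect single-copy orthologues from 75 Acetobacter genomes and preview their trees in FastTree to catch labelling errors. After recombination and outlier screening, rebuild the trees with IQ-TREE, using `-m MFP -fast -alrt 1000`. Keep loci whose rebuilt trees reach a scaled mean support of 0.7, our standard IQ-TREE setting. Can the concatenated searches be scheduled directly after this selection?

Comments: Duplicated genes are a common concern, but the single-copy requirement deals with them. Two programs also appear upstream of one threshold, and that causes trouble when a value set for one is used to judge the other's output. FastTree's much higher supports, probably a product of poorer model fit, can carry almost every locus over an IQ-TREE cutoff.

That requires FastTree's scores to reach the filter. Here the trees are rebuilt first, so both the scores and the cutoff belong to IQ-TREE. No calibration stage is needed, and the searches can follow directly.

1. Average each rebuilt tree's internal supports, including zeros, and divide by 100.
2. Concatenate the loci reaching 0.7, noting the fraction kept as usual.
3. Start several independent IQ-TREE searches with model selection, and keep the tree with the best likelihood.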